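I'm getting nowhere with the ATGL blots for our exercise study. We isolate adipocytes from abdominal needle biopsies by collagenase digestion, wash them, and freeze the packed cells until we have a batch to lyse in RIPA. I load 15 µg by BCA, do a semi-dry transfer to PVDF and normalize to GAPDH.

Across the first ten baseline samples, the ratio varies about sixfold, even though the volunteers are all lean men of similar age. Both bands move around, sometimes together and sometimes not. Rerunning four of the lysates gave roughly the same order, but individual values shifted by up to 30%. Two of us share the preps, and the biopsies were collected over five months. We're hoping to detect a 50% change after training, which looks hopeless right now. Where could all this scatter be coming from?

My best bet is variation in the preps, particularly carryover of BSA if it is in your digestion or wash buffer. Adipocytes contain little protein, so trapped albumin can make up much of your 15 µg. That moves both bands together and makes weak ones unreliable. Loading alone should cancel in the ratio, so also suspect variable digestion damage, which leaks GAPDH, and ATGL loss into the fat cake. The preserved ranking puts most of the scatter in the lysates, with blotting adding the 30%.

First, check Ponceau for a variable 66 kDa band, and plot the ratios against operator, digestion time and storage time.

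Then standardize digestion and leave BSA out of it, since washing does not reliably clear albumin. Yield may well hold, but check on a split biopsy. Finish with three BSA-free washes and remove the liquid beneath the cells before freezing. Lyse with inhibitors and 1 to 2% SDS before removing the fat. Check linearity with a dilution series, run duplicates with a pooled reference on every gel, and normalize to total protein stain. GAPDH may itself vary severalfold between similar donors. For preps made with BSA, which inflates total protein, use actin, checked against the stain excluding albumin.

Have both operators process one split sample. If they still disagree, consider snap-frozen whole tissue, provided you have it for both time points.

Some spread will be biological, but a 50% change is not hopeless, because each man is his own control. Process each pair identically, keeping BSA if his baseline had it, and run them side by side.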